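Read hastily, carbon-13 feeding says that trypanosome parasites make no fatty acids from acetate, since the label stays at background. They do make them, as radioactive tracing shows. The fresh product is probably lost among abundant unlabelled fatty acids, some taken from the culture serum.

A second misreading says that trained mice repeat wrong choices. Engaged animals actually tend to switch, but stretches of disengaged, one-sided responding supply so many errors that they dominate the combined estimate. Both readings mistake a mixture for the component of interest.

**Exercise**

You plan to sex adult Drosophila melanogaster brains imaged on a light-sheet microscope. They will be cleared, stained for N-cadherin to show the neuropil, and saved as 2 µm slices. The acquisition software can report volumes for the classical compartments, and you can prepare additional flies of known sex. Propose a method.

**Solution**

Ask what each reported number merges. Wherever a boundary encloses changed and unchanged material, the change is understated.

Male-enlarged tissue is the counterpart of the fresh fatty acid or the engaged trials, and the remainder of its compartment is the counterpart of the old pool or the disengaged stretches. Unlike those stretches, it mainly dilutes and does not oppose. Relying on the software would make the protocerebrum seem almost sexless and throw away your best evidence.

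In nc82 confocal stacks, simply knowing where to look gives essentially 100% accuracy. Males have an enlarged arch across the dorsal protocerebrum, ring around the mushroom body peduncle, lateral junction and pars intercerebralis region. The first three are stronger cues than the glomeruli.

Your stain and microscope may not show them as clearly. Learn them first in nc82 confocal slices, then locate them in light-sheet images of known males and females. Score a new set blind, starting with arch, ring and junction. Adopt the method if errors are very rare, and otherwise use nc82 and confocal imaging.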